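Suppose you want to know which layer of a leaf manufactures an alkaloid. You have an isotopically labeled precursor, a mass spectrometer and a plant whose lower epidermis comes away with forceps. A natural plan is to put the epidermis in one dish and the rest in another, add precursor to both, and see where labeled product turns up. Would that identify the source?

It might, but think about what an empty peel would mean. Lower epidermis from narrow-leafed lupin loses nearly all its alkaloids within six hours in B5 feeding medium. A tissue could be productive and have nothing to show you. We know this from one high-alkaloid cultivar, so in another plant it is something to watch for. Washout, export, metabolism and cell death are all candidate explanations, and none is established.

So reverse the order. Label the leaf while it is whole, and take it apart afterward.

For lupin, detach leaves from plants four to six weeks old. Supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole, and give controls ordinary lysine. Take replicate leaves at 0, 6, 10, 18 and 24 hours. Only then do you strip the lower epidermis, freezing it and the remainder separately, at once. The upper epidermis resists peeling, so it stays with the remainder.

Next, use LC-MS to measure labeled lupanine, unlabeled lupanine and labeled lysine. From about ten hours, expect the peel to be ahead in both labeled lupanine and percent labeling. Compare the lysine between fractions to judge whether the peel simply got more precursor. Product could also have been imported quickly, so confirm the source with quantitative PCR of biosynthetic genes in freshly frozen fractions, and with mass spectrometry imaging at six and ten hours.

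Is this sure to work? No. It does work for lupanine, but alkaloids further down the pathway label only faintly in a day, and you may fail to locate their synthesis. Nor is it established that it beats feeding peels, which might do well under other conditions. If a peel free of mesophyll gives you labeled product, accept that it can make the compound alone. But when you plan your own search, begin by feeding the whole leaf.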